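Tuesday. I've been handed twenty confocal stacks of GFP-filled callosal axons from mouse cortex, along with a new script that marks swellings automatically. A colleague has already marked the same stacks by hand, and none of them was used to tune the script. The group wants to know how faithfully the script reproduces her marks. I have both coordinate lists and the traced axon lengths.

Would this need electron microscopy? It would matter if swellings were standing in for synapses, because fills include non-synaptic bulges and miss shaft synapses. Those error rates vary between labs and need checking locally.

Here, though, the target is my colleague's marks, and I already have them. Whether a bulge contains a synapse cannot change whether the script found it.

I'll do the ordinary comparison: fix a distance tolerance, pair marks one to one, and calculate precision as matches over script marks and recall as matches over manual marks. Resampling stacks will give me intervals.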